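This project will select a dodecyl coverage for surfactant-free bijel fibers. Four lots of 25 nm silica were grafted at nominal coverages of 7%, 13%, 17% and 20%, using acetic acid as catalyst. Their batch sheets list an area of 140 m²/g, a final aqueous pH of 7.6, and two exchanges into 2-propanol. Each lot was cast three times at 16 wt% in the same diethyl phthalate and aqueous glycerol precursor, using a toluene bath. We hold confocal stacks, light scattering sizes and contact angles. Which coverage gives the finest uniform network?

A coverage comparison can mislead when acid-grafted particles enter alcohol straight from their water washes. They then leave water near pH 3, carry little charge and can give coarse domains that are wrongly blamed on the silane dose. All four of these lots left water at pH 7.6, within the desired range of 7–8. That cause is absent, so we will compare coverages directly, using the existing casts.

1. We will check the light scattering data to confirm that each lot stayed near its primary particle size in 2-propanol. Any aggregated lot will be flagged before its fibers are assessed.

2. We will code the confocal stacks so that the analyst does not know the coverage. Each fiber will be scored for continuity of both phases, macrovoids and damage during preparation for imaging. All exclusions will be recorded.

3. We will divide each fiber into five bands from center to edge and measure pore widths with one segmentation procedure. Large water cavities will be counted separately. Features too small to resolve will be reported as upper bounds.

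4. We will calculate the median width in each band and the ratio of core width to rim width. Each independent cast will count as one replicate, and we will show the spread among casts.

5. We will plot these quantities against nominal coverage. Contact angles will serve as a supporting check that increasing the silane dose made the particles more hydrophobic.

6. We will select the coverage with the smallest core pores among those that consistently give bicontinuous networks without macrovoids. If two cannot be distinguished, we will prefer the one with the flatter radial profile.

Differences among well-dispersed lots will be read as effects of grafting. The recommendation will apply to this silica, these liquids and the recorded preparation conditions.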